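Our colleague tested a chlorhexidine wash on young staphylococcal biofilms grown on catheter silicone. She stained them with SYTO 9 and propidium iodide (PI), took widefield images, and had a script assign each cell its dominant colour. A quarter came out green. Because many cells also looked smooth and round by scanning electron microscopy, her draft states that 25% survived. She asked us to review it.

The draft claims more than the images can show. Some SYTO 9 binds at the cell periphery and resists replacement by PI. Damaged cells whose nucleic acids have apparently escaped keep that rim without turning red, and widefield optics make them look live. Electron microscopy offers no reassurance, because PI-positive cells often look normal too.

She should state that no more than 25% of imaged cells survived and no fewer than 75% were damaged.

Her priority is then the green quarter. She should examine washed, unwashed and killed biofilms by structured illumination, viewing each channel separately, and tally PI-free green interiors (I), red interiors (R) and PI-free hollow rings (H). The intact share is I/(I+R+H). Were a fifth of her green cells hollow, it would be 20%. Any survival claim also needs colony counts.

If green interiors frequently have red coats, suggesting extracellular nucleic acids, she must withdraw both bounds. Support for rings is qualitative and inconsistent across laboratories, so she should establish whether they occur after chlorhexidine.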